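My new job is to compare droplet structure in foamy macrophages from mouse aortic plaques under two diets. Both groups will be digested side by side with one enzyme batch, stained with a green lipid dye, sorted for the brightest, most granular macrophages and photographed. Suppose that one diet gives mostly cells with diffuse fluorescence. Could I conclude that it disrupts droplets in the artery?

Unequal digestion conditions would be the usual objection, but the shared enzyme batch and parallel handling cover that. What bothers me is describing a population from its most extreme members. A cutoff on an indirect signal may favour damaged objects, and I would then mistake my selection for biology.

Among green autofluorescent hypertrophied stellate cells from mouse liver, the highest scatterers mostly come off the sorter opaque and without discrete droplets, possibly harmed on the way. This is untested in macrophages. If it applies, a diet that merely raises scatter could appear to destroy droplets, so I couldn't draw that conclusion yet.

Stellate cells need a side-scatter ceiling and collection of the medium band, and even that leaves only about half intact. I'll test the same arrangement for each diet, using linear scatter, ideally at 561 nm, and scoring 100–200 cells each from the medium band, the high band and the unsorted suspension. If diffuse cells are concentrated in the high band but rare in both diets' unsorted suspensions, I'll cap scatter where they begin to predominate and repeat the comparison below it.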